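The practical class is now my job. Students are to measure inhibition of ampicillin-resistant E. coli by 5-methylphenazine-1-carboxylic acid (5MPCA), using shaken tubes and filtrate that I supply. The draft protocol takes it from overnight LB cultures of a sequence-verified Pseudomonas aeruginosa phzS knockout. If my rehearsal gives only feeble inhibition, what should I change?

I wouldn't suspect the wrong strain, as it has been sequenced. But a correct mutation only shows that one route out of an intermediate is shut. Whether the intermediate collects is a separate question, and scaling up won't help much if it doesn't.

For reasons nobody has pinned down, phzS knockouts can be poor sources of 5MPCA. My students would then learn that it barely works, from tubes that barely contain it. Since labs report different outcomes, I'll have our filtrate checked by LC-MS for m/z 239.0815.

If it's lacking, the replacement is E. coli K-12 expressing phzA-G, phzM and phzS with its reading frame shifted at nucleotide 998. An ampicillin plasmid would let me keep selection throughout overnight growth in LB at 30 °C. I'll confirm that batch as well. On the day, students will add dithiothreitol to 5 mM to increase potency, controls included, and compare undiluted and half-strength filtrate with empty-vector equivalents.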